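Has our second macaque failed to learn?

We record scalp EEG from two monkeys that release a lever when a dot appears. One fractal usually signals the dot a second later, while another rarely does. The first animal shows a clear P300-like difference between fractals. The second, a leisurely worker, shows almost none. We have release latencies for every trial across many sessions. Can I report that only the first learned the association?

Not yet. Your leisurely monkey might know the association but seldom prepare. In humans, the enhancement appears to follow trial-by-trial cue use, so averaging many unprepared trials can hide it. Human results are inconsistent and may not transfer to macaques, so test this in each animal.

Take correct releases, keep early and late training apart, and choose a window that covers your component and ends before the dot.

Match each rare-predictor trial to an unused good-predictor trial of similar latency, nearby in time. Average good-minus-rare amplitude, allowing latency gaps of 5, 10 and 15 ms in turn. Confirm that latencies overlap enough to supply balanced pairs.

Then take only good-predictor trials and subtract mean amplitude in the slowest third from that in the quickest third.

Should the first monkey's effect vanish with matching and return in the speed contrast, it probably reflects cue use. The second may even show it on quick trials. An effect surviving all three tolerances supports sensitivity beyond speed. Either way, give both animals a separate choice test before declaring a failure to learn.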